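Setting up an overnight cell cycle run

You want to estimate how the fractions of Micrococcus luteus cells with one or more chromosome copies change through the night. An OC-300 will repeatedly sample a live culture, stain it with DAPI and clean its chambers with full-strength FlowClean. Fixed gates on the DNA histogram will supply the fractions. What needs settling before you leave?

Change the wash to 1% FlowClean in ultrapure water, followed by two water rinses. Full-strength or 10% cleaner slightly shifts DAPI fingerprints of the related Kocuria rhizophila despite rinsing, probably through residual protease. A similar shift here could push cells across your gates. The 1% wash avoids that change in Kocuria and cleans about as well as 10%, leaving roughly 1–4% carryover.

Beforehand, alternate aliquots of one culture with blanks under water, 1% and full-strength washes. Run overnight with 1% if its histograms match water's and its blanks are about as clean as any.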